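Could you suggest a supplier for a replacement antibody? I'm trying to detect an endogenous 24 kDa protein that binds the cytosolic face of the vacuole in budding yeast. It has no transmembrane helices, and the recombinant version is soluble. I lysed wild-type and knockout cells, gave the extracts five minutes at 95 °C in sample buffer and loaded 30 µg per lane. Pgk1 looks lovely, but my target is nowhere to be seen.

Before ordering, test your heating step. Boiling can wipe out the signal of even a soluble, membrane-associated protein while Pgk1 looks normal.

Lyse both strains again on ice with protease inhibitors, add reducing sample buffer and split each lysate. Give one portion 10–15 minutes on the bench and the other your usual heating. Run equal amounts together promptly, and look for a wild-type band that the knockout lacks. If it appears only without heat, your antibody works and you should stop boiling. This effect is sparsely documented, so let that blot decide.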